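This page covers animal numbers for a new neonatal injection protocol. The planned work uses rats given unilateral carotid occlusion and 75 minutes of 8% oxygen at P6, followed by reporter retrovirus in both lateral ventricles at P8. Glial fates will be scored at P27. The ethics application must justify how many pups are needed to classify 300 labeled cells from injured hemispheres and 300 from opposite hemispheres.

Most applicants would take one cells-per-section estimate and apply it to both sides. That overstates the yield, because injured hemispheres hold fewer labeled cells on this schedule.

1. Request a few pilot pups for P10 and P27. The shortfall shows by P10, but its size at P27 governs your sampling.
2. Include hypoxia-only shams, which reveal whether the opposite hemisphere is a sound reference.
3. At each age, divide injured by contralateral labeled counts in matched sections. This ratio, R, replaces the assumption of equal yield.
4. As a first attempt at reaching 300 cells, allow about 1/R times as much injured tissue, using the P27 value. An R of one third would mean triple the sections, which may be available from the same brains.
5. Commit to reporting counts per matched section alongside percentages. A fate's count ratio is R × (injured fraction / contralateral fraction) for the same region and age, so its share can rise while its number falls.
6. Base the main request on pilot yield, and add pups only if fuller sampling of each brain would still miss the target.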